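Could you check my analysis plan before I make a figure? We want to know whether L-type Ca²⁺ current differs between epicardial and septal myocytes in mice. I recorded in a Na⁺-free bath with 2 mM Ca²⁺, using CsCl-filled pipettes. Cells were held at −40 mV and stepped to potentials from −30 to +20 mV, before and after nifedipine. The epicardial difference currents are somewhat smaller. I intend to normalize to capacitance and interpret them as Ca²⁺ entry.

Records like these arise when depolarization opens L-type channels and Ca²⁺ flows inward. Nifedipine blocks those channels, so subtraction recovers their current while removing stable leak and capacitive transients.

A difference current includes every ion passing through the blocked channels. That becomes a serious problem when measuring tetrodotoxin-sensitive Ca²⁺ current in Na⁺-free solution from a holding potential near −100 mV, because pipette Cs⁺ escapes through Na⁺ channels and can hide the small influx. You held at −40 mV, however, where cardiac Na⁺ channels are inactivated. That route is closed, and L-type channels strongly favor Ca²⁺ over Cs⁺ across your test range.

Your plan is therefore sound, and the CsCl can stay. Calculate (control current − nifedipine current)/capacitance for every step, and plot a curve for each cell. Make sure both groups were recorded at similar times after break-in, because L-type current runs down. Then compare the curves with animal identity included in the analysis. A consistently smaller epicardial value can be read as lower L-type current density.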